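Anyone sorting adult mouse brain would assume that whatever stains with the astrocyte antibody ACSA-2 is an astrocyte. Yet dim events bring in neuronal and blood vessel RNA, possibly because astrocyte membrane clings to other material.

Similarly, several genes taken to mark bacterial bile acid conversion appear in stool from short bowel patients who make almost none of the products. Bacteria lacking the pathway probably supply similar genes. Both labels cover more than their intended owners.

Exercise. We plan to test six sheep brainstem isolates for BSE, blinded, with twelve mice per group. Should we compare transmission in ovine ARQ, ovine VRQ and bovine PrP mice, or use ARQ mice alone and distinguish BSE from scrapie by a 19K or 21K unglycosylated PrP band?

Solution. The second option trusts one sign in a new host, where other things may share it. Like the stain and the genes, 19K could overcount its target, since goat scrapie sometimes gives it.

The analogies miss an opposite error. Reference goat BSE sometimes gives 21K in one ARQ line while giving only 19K in another with identical PrP. Suspect both errors with sheep isolates.

Choose three lines, and blot each positive brain separately. Multiply the fraction positive by a score that falls with longer survival. Flag isolates scoring lower in VRQ mice than in both other lines, after checking that sheep BSE and scrapie references separate this way.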